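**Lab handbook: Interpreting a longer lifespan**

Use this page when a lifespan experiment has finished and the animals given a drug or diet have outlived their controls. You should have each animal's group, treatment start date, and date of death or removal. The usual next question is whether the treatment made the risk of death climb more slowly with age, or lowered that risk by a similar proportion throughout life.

1. **Obtain an independent cohort before choosing either answer.** The division of a benefit between Gompertz slope and baseline can change sharply on repetition, even when it was highly significant and the overall benefit holds. Intervals from one cohort omit that variation, and bootstrapping cages does not restore it. Until you have a repeat, write that survival increased and the division awaits replication.

2. **Lead with survival curves and the Cox hazard ratio.** These do not depend on dividing the benefit.

3. **Fit h(t) = a·exp(bt) to each cohort separately.** Count time from treatment onset in both groups, including only animals then alive, because earlier deaths cannot reflect treatment. With R's flexsurv, use `flexsurvreg(Surv(t, event) ~ group, anc = list(shape = ~group), data = d, dist = "gompertz")`.

4. **Give baseline hazard and doubling time together, with intervals.** Baseline is the rate, a, and doubling time is ln(2)/b, where b is the shape. Either alone misleads, because for a given benefit a higher baseline forces a flatter slope. If they move oppositely, suspect this compensation first.

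5. **Test the fit's stability.** Overlay it on the Kaplan–Meier curves, refit with delayed entry, and refit with the longest lives censored. Extra early deaths in the treated group can pass for slower aging.

6. **Compare the cohorts.** For treatment effects on slope, calculate z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), then repeat for Δlog(a). Assign a label only if direction and size recur, since noisy estimates also give a small z. Call the other parameter unchanged only if its intervals sit tightly around zero.

These checks are precautions rather than validated rules. The evidence is limited to female mice, does not show how often labels fail, and cannot separate husbandry effects from fitting artifacts. Comparing our own repeats is how we judge stability here.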